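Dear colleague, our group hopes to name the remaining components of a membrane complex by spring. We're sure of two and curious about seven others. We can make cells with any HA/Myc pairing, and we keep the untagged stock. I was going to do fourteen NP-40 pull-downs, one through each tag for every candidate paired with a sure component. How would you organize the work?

I would put native gels first, so that you see the assembled complex. True members of the insect-stage *Trypanosoma brucei* ER membrane protein complex often co-precipitate one way only. If yours are similar, expecting two positives apiece would shorten your list wrongly.

Try crude membranes in 1.5% digitonin on 4–12% gels, which suits that complex. Ignore whatever each antibody detects in your untagged stock.

Not every lab sees the same pattern, so share one extract of your sure pair between a native blot and both pull-downs, with no-bait and unrelated-protein controls. Co-migration with one-way recovery means you should abandon reciprocity. With two-way recovery, test one-way candidates by removing a sure component and looking for their native bands to vanish while the proteins remain. If the complex won't survive gentle extraction, the gels can't judge membership.

Then run all seven beside a sure component, reducing detergent in steps before retagging or dismissing any that lack a band. Name those that repeatedly co-migrate and specifically come down in either direction.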